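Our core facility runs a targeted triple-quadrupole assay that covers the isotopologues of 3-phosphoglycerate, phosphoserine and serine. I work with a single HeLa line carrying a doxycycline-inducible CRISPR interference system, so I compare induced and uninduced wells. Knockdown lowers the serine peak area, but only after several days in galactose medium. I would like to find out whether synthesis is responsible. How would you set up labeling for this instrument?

**Best answer:** In galactose-grown cells, added glucose labels 3-phosphoglycerate within minutes, while a defect that took days to develop can persist through that interval. You can exploit this gap with any suitable detector, and with knockdowns as well as knockouts.

The tempting alternatives leave too little label to work with. Glutamine contributes only weakly to 3-phosphoglycerate, and galactose is slow to get there.

Let your phenotype develop in unlabeled galactose, then spike concentrated [U-¹³C₆]glucose into the medium already on the cells. Use the smallest dose that gives good precursor labeling in a trial run. Stop separate wells at 10 and 30 minutes, at least in triplicate for each induction state.

Acquire M+0 through M+3 for all three compounds, correct for natural abundance, and express M+3 as a share of the total. Once you have verified strong, similar precursor labeling, lower phosphoserine and serine shares in induced wells suggest a downstream block.

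The result is a relative comparison, and experience with this design is slim. Include unspiked wells to see whether pool sizes support it.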